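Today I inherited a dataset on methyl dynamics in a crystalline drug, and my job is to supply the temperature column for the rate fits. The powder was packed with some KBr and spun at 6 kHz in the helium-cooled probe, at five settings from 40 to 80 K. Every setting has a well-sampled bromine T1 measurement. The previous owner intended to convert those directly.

Is there any reason not to? I remember that KBr relaxation can mislead in a rotor near 300 K. Its curve is nearly flat there, and its calibration ends at about 296 K. On some instruments, though not all, it lands about 10 K from the shift thermometer or gives a span half again too large. For a warm series, I would check by collecting both observables and letting methanol settle the scale.

These settings stop at 80 K, however. That is comfortably within the calibration, which extends down to about 20 K, and T1 changes by roughly 3% or more per kelvin across my settings. A fitting error of 2% therefore moves a point by under a kelvin. T1 is the sensible choice here, and the methanol formula does not even apply below about 180 K.

So I'll keep the original plan. For each time in seconds, I'll find the T in kelvin that satisfies T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. Then I'll propagate the fit uncertainties, note the thermometer used, and pass the column on.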